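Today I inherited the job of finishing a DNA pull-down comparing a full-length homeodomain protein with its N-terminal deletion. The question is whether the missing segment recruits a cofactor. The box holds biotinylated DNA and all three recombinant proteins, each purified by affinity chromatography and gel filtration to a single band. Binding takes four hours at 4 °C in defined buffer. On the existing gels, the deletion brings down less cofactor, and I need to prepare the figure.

Before trusting a weak lane from a truncation, I ask whether the protein could have disappeared on the rotator. That can happen in mammalian lysate, where ordinary cocktails leave proteasomes working and a deletion may expose a region they attack. With lysate, I would put 20 µg/mL MG-132 in every sample and compare whole reactions at the start and finish.

These tubes, however, hold purified proteins, DNA and buffer. Nothing supplies the degradation machinery, so I have no reason to add the drug or repeat the work with it. The cofactor is pipetted from one stock, so neither construct can have changed its expression either.

I will quantify the gels in the normal way. For each replicate, I will divide bound cofactor by input and subtract the fraction retained by DNA beads with cofactor alone. I will then compare the constructs at similar recovery of the homeodomain protein. If the difference holds across replicates, my legend will say that the N-terminal segment contributes to cofactor recruitment on this DNA site.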